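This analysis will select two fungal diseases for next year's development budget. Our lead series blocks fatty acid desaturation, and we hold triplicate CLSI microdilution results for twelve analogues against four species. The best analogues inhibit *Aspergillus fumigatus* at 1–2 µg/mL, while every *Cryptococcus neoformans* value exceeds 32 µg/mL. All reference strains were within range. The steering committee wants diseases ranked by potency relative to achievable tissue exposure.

Cryptococcosis will remain unranked until its potency values have been remeasured. CLSI plates grow in air, at about 0.04% CO2, while tissue holds about 5%. Because CO2 alters cryptococcal membranes and can reveal activity in this class, the existing numbers could wrongly eliminate the disease.

**Additional measurements.** Each analogue will be diluted twofold on duplicate plates of RPMI 1640 with 165 mM MOPS, pH 7, without serum or Tween 80. One suspension will supply 1,000 cells/mL to both. One plate will spend 72 hours in air and its partner in 5% CO2, each at 35°C. Provided that pH holds and controls grow adequately, the minimum inhibitory concentration (MIC) will be read as complete visual inhibition against each plate's drug-free wells.

**Ranking.** We will tabulate both MICs and divide the air value by the CO2 value, accepting reproducible ratios of four or more. Exposure comparisons will use the CO2 value. Cryptococcosis stays eligible if that approaches the *Aspergillus* MIC, and loses priority if both conditions show inactivity. Precedent is slim, so efficacy during infection will need separate evidence.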